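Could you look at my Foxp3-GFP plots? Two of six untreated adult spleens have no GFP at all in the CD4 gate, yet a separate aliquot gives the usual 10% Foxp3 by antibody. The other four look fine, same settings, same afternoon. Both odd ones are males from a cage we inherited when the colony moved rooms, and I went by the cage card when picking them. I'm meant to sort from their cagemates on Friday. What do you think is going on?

Those two males most likely don't carry the reporter. Going by your description, their Tregs are normal, and the other four spleens clear the cytometer. The usual Foxp3-GFP knock-ins are X-linked, so a heterozygous mother gives half wild-type sons, whatever the card says. A cage mix-up during the move would look the same.

Before Friday:

- Bleed each cagemate, stain for CD4 and run the cells unfixed beside a known positive. Carriers should show roughly 5 to 10% GFP among CD4 cells.
- Genotype them, plus any tissue from the odd two. If those are carriers after all, check whether their aliquots were fixed or permeabilised, which can wipe out GFP.
- Reserve confirmed mice as backups, and check the cage's parents.

If none is green, sorting CD4-positive, CD25-high cells will do, provided the strain is confirmed.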